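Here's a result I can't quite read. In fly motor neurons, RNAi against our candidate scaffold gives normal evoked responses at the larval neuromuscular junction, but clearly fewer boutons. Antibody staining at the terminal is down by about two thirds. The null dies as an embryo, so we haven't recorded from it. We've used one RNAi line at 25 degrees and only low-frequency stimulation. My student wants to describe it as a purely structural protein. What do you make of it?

My best bet is that the protein is needed for normal bouton number and that homeostatic compensation is keeping transmission normal. This junction is very good at maintaining its output with fewer boutons. "Purely structural" goes too far, because the remaining third of the protein may be enough for release even if it is too little for bouton growth, and low-frequency stimulation barely tests vesicle supply. Embryonic lethality doesn't settle it either way.

I'd do the following, starting with the first two because they use the flies you have:

- Count Bruchpilot puncta per junction and measure minis to get quantal content. Normal active zone numbers in fewer boutons would suggest structural compensation. Fewer active zones with normal quantal content would imply more release per site, while larger minis could be masking reduced release.
- Challenge the synapse. Record single responses and paired pulses in about 0.3 to 0.5 mM calcium, where changes in release probability show more clearly. Then try 10 Hz for five to ten minutes in 2 mM calcium and follow recovery to test recycling. Use voltage clamp at high calcium if you can, since large junction potentials hide differences.
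- Deepen the knockdown with UAS-Dicer-2, or by raising the larvae at 29 degrees. Match the controls, because temperature itself affects bouton number. Aim for about 90% loss or more, since vesicle recycling can hold up until a protein is nearly gone. That threshold is uncertain and may not apply to your scaffold, so check by plotting bouton number, evoked responses and recovery against residual staining. A release defect that appears as staining falls would suggest that residual protein was covering for the loss.
- Confirm the bouton phenotype with a nonoverlapping RNAi line or an RNAi-resistant rescue, since one line could be acting off target. Score the same muscle and segment blind, and normalize to muscle area.

If the knockdown stays partial, try motor neuron-specific CRISPR. Recording from late null embryos is also possible if they develop that far, but is best done with a lab that does it routinely.

For now, your student could write that "presynaptic knockdown to about a third of control staining reduces bouton number without detectably altering evoked responses at low stimulation frequency."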